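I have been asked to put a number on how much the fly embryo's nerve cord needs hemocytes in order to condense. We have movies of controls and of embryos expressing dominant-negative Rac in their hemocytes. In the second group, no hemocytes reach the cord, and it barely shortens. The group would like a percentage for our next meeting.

Before calculating anything, I need to ask where those hemocytes went. They are alive in the head and still depositing collagen IV there. Such embryos develop gut herniation and deformed cords, and they condense less than embryos with no hemocytes. Our movies would therefore overstate the requirement.

I need to eliminate the cells, using a serpent allele that prevents their formation. I will stain at stages 13–14 and again later, counting survivors everywhere, especially in the head. A bare cord alone proves nothing about removal.

Then I will image mutants and control siblings every few minutes for about twelve hours from stage 15, comparing matched ages. I will report how often guts herniate or cords kink or break, and analyze those embryos separately. With S = (initial length − final length)/initial length, the proportion of shortening lost is 1 − S(depleted)/S(control).

The evidence for the bias is too thin to supply a correction factor, but I can check its direction by imaging Rac embryos alongside. My percentage will cover all hemocyte functions, including corpse clearance.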